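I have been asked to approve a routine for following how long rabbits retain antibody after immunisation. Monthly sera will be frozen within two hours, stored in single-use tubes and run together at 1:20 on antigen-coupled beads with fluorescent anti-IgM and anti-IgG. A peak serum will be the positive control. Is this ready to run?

Drift between runs would be most people's worry, but all the months will be measured together.

What bothers me is that the endpoint is a fading signal in nearly raw material. Substances travelling with a target can hamper its detection, so it seems to disappear while still present. DNA extracted from cat faeces behaves like this: inhibitors come through with it and hide parasites from PCR, and washing the faeces first reduces the problem.

My candidate is complement, which quick freezing preserves. It could push late samples below the cutoff and make us underestimate persistence. The peak control could remain positive throughout, so it offers no reassurance.

In mouse serum, complement can lower bead signals two- to tenfold, and dilution recovers abundant IgG while leaving scarce IgM undetected. For rabbits this is only a suspicion, particularly as reports from different labs disagree. Before approving, I'll split peak, late and about 25 negative sera, heat half of each at 56°C for 30 minutes, and run both halves from 1:20 to 1:160. Each treatment and dilution gets its own cutoff, because heating can lift background. If late samples stand further above their matching negatives after heating, we'll heat the whole series and use a low dilution. Otherwise, the routine stands.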